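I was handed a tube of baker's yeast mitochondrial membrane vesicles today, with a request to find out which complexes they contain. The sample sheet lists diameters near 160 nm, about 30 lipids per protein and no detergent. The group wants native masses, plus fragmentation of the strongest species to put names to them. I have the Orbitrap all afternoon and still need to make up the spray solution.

My habit is to exclude glycerol and add a strong liposome supercharger. But that recipe handles up to 1,000 lipids per protein, and I have thirty. Mild charging should free these complexes, while clumping could cut my long acquisitions short. Glycerol helps with both, so I'll use 5% (v/v) in 500 mM ammonium acetate. Yeast is an extrapolation from limited bacterial evidence. I'll therefore run a glycerol-free aliquot identically and check whether glycerol releases more complexes in the source and keeps the signal alive throughout fragmentation.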